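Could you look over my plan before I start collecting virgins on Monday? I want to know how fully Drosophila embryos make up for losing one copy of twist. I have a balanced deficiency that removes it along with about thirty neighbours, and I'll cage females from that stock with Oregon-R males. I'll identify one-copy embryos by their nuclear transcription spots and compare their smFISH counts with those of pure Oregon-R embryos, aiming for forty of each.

Add a cage of deficiency males with Oregon-R virgins, and base your answer on it, since those mothers match your controls. Females missing thirty genes on one chromosome may lay eggs that raise zygotic twist expression, making incomplete compensation appear complete. Extra embryos cannot fix that.

Collect from all three cages in parallel. For each cross direction, compute R = one-copy mean / control mean, and compensation = 2R − 1. Bootstrap embryos to compare the ratios, because your particular deficiency may or may not have this effect. If they disagree, publish both and trust the paternal one.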